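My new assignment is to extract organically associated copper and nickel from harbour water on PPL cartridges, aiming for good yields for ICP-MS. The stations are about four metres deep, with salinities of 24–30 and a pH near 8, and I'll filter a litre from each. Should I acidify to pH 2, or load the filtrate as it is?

Whatever fails to stick will be poured away, and such steps mislead when the target is especially likely to be missed. Blood monocytes labelled with an imaging emulsion, for instance, get undercounted, possibly because they remain on the flask at harvest.

My equivalent would be charged ligands escaping with their metals. In fresh river water this makes natural pH the poorer choice, because pH 2 retains about four times the organic matter and doubles copper yield despite splitting some complexes.

That argument needs the extra retention to outweigh the dissociation. For copper and nickel, it stops doing so at a salinity of about 17, beyond which natural pH recovers as much or more. My freshest station is at 24, and I want no other metals. I'll load the filtrates slowly as they are, and report copper and nickel extractable by PPL at natural pH.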